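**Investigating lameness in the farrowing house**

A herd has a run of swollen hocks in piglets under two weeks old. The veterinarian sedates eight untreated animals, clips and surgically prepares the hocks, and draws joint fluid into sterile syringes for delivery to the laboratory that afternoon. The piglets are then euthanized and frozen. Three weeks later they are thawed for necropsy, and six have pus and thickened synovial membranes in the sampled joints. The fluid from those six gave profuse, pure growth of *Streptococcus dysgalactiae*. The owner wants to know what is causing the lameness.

Begin by establishing how and when the cultured material left the animal. Swabs taken through the skin of a thawed carcass often collect surface bacteria. Brief flaming can miss organisms in hair and folds, and freezing and thawing may let them penetrate and multiply. Such sampling calls for 70% alcohol, allowed to dry before flaming, with normal-looking joints swabbed first as controls.

Here the fluid was drawn aseptically from living piglets and delivered the same day. Nothing that later happened to the carcasses could have affected it, so the cultures can be interpreted in the ordinary way.

1. Match each laboratory report to the correct piglet and joint, and confirm from the farm records that no antibiotics were given.
2. Assess the amount and purity of growth. Profuse growth of one organism carries much more weight than a few colonies of several kinds.
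3. Ask whether the organism is a recognized cause of the disease. *S. dysgalactiae* is a familiar cause of arthritis in suckling pigs.
4. Compare the cultures with the lesions. In six piglets, the joint that yielded the organism also contained pus and a thickened membrane.
5. Review the other two piglets individually. Look for injuries, foot lesions and disease in unsampled joints, and submit synovial membrane for histology if inflammation is in doubt.
6. Request susceptibility testing on representative isolates if it is needed to guide treatment.
7. Report the diagnosis, stating how many animals were examined and how they were selected.

The findings support a diagnosis of *S. dysgalactiae* arthritis in six piglets and make it the likely main cause of the herd's problem, although eight animals cannot exclude less common causes. There is no need to culture the thawed joints. The veterinarian can proceed to advice on treatment and prevention.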